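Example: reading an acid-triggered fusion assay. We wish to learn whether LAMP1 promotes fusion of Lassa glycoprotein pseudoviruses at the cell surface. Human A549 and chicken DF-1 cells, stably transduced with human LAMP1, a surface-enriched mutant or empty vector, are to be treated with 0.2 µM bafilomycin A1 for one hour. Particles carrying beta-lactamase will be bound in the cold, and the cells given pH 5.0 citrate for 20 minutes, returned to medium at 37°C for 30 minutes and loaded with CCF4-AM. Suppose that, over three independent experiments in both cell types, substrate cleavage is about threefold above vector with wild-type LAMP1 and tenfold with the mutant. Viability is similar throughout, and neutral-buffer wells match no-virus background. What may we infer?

We may infer that human LAMP1 promotes acid-triggered fusion of Lassa pseudoviruses at the surface of both cell types. The larger effect of the surface-enriched mutant fits the idea that the amount of LAMP1 available there limits fusion.

The assay reports delivery of particle contents. CCF4 is trapped in the cytoplasm, so beta-lactamase can cleave it only after the viral and cellular membranes have fused. Particles that merely stick to a cell, or sit intact in an endosome, give no signal.

The main alternative is that particles entered through endosomes, where LAMP1 normally resides, during the 30 minutes at 37°C. That would require endosomes to remain acidic enough to trigger fusion despite bafilomycin. If they did, the neutral-buffer wells, which have the same particles and warm incubation, would also show cleavage. They match the no-virus background, so this route contributes nothing detectable. The signal depends on the external acid pulse, applied to particles that cold binding had held at the surface.

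Acid injury is also a poor explanation, since vector cells receive the same pulse and viability is similar throughout. The same ranking across three independent experiments and two cell types argues against a peculiarity of one transduced population.

That ranking makes biological sense. Most wild-type LAMP1 travels to late endosomes and lysosomes, but overexpression places some on the plasma membrane, and the mutant places more there. At low pH, the Lassa glycoprotein can engage this LAMP1 much as it would inside an endosome. Under these conditions, extra wild-type LAMP1 raises the surface fusion signal about threefold, and directing it to the surface raises the signal about tenfold.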